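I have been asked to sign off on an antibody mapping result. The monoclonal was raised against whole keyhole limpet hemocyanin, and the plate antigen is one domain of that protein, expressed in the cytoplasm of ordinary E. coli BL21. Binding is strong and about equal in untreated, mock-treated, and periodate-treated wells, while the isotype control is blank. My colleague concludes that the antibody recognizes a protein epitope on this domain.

Could surviving sugars explain this? On hemocyanin purified from the animal, I would have to consider it. Periodate spares residues without vicinal diols and can even increase a lectin's binding, so an undiminished signal would settle little. But this domain came from BL21 cytoplasm and is not glycosylated. There are no glycans to survive or become exposed, and the usual reading holds. I will check that the readings are below saturation, subtract the blank, and approve the conclusion that binding to this domain depends on the polypeptide.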